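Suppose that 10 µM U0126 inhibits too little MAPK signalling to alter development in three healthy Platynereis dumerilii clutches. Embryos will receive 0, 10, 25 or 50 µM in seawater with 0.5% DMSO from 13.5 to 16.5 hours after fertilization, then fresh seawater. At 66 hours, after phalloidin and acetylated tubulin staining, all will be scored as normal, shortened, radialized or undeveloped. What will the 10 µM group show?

Since the inhibitor has no developmental effect at this dose, any excess of malformed larvae would have to come from the solvent or handling. The exposure overlaps gastrulation, which makes DMSO worth a moment's thought. However, 0.5% is a routine vehicle concentration for marine embryos, and it is washed out after only three hours. The 0 µM group receives the same solvent and transfers, so even a slight effect would appear equally in both groups. Healthy clutches should tolerate this treatment well.

By 66 hours, the embryos should therefore have become elongated larvae with three chaeta-bearing segments. Phalloidin will reveal orderly, bilaterally arranged longitudinal, oblique and parapodial muscles, and acetylated tubulin staining will show the usual ciliary bands and ventral nerve cord. A few larvae may be shortened or undeveloped, as in any clutch, and radialized larvae should be rare or absent.

The 10 µM group will be scored as overwhelmingly normal in all three clutches, in about the same proportion as the DMSO controls.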